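In headspace analysis of fruit purée, steel-cored sorptive probes, even carbon-containing ones, can miss methanethiol at hundreds of µg/kg. A thin-film SPME device paired with a glass-jacketed PDMS stir bar measures it down to about 5 µg/kg, so choose this pair for methanethiol. In fresh fruit, a PDMS probe can also give up to about four times the pair's dimethyl trisulfide signal, though which is closer to the true level is unknown.

This isn't a like-for-like comparison, because the samplers differ in support material, shape, area and possibly coating, and extraction times also differ for the trisulfide. Steel may promote oxidation of the thiol to polysulfides, or the samplers may simply capture and release these compounds differently.

Results differ between labs, so anyone adopting either sampler for methanethiol should compare them in triplicate at 40 °C for 150 minutes, using their own matrix unspiked and with methanethiol alone at 10 and 100 µg/kg. Keep the probe if it recovers the thiol without extra polysulfides, and examine your standard, matrix, film coating, trap and desorption settings if neither sampler recovers it.

Use one film and one bar, since a second bar adds no benefit at high concentrations. Condition both under nitrogen at 230 °C for one hour, or three hours between uses. Suspend them above 3 g of sample plus internal standard in a sealed 20 mL vial. Extract for 150 minutes at 40 °C, which gives better signal and precision than 30 °C. Leaving the sample unstirred works, though it isn't shown to limit oxidation.

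For a workable desorption, run both devices in one tube, splitless at 50 mL/min. Hold at 30 °C for 1.5 minutes, ramp at 100 °C/min to 240 °C, and hold for five minutes. Trap on Tenax TA at −10 °C, then heat to 240 °C for five minutes, injecting splitless onto a 60 m wax column.

Calibrate methanethiol in matrix from 5 to 100 µg/kg. Estimate detection and quantitation limits as 3σ/S and 10σ/S, where σ is the standard deviation of the lowest standard's response and S is the slope. Verify anything below 5 µg/kg with spikes.

The methanethiol miss applies to PDMS and DVB/CWR/PDMS HiSorb probes in spiked mango purée analyzed by GC-Q-TOF/MS, and the trisulfide difference to mango flesh. Check before relying on either for other foods, other probes or native methanethiol. A PDMS probe used for 120 minutes remains suitable for many other sulfur compounds, including at least one heavier thiol, and is generally more repeatable, though it misses trace diallyl trisulfide.

By default, measure methanethiol with one film and one bar at 40 °C for 150 minutes, and confirm spike recovery before reporting it as undetected.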